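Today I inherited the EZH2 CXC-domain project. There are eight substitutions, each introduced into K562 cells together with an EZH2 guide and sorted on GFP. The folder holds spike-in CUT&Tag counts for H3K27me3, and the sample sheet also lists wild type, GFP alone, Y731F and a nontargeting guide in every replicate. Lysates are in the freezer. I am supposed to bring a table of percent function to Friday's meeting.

The choice that will move my numbers most is what I subtract. GFP alone looks like a blank, but those cells may have compensated. EZH1 protein can go up once EZH2 is gone, then come down with any assembling EZH2, working or not. If I subtract methylation that the CXC lines no longer have, I will shortchange them, and the weakest could vanish altogether.

Y731F should fill the complex without catalyzing, so that is my zero. I'll sum normalized counts over one fixed set of target regions and compute 100 × (substitution − Y731F)/(wild type − Y731F), keeping replicates separate. GFP alone gets an ordinary row in the table. A positive value there would not mean the editing failed.

Before trusting the table, I want wild type to resemble the nontargeting sample, and I want expression and co-IP results for everything, Y731F included. A CXC change could destabilize the protein, leave EZH1 high and pass for partly active. I'd flag that one and read it against GFP alone.

I'll also thaw lysates for an EZH1 blot, since the compensation idea is correlative and may not carry across cell lines.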